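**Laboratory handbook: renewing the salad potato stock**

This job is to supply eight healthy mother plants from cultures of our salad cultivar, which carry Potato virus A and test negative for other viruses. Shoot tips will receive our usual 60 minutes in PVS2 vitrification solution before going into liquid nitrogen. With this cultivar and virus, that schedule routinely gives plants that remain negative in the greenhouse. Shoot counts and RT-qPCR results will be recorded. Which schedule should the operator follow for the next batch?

A hasty report would count every green tip as a healthy mother plant. Many surviving tips never make a shoot, and only a virus test shows whether a shoot is clean. The schedule itself, however, needs no change.

Ordinary cryotherapy falls short when potato carries virus S, alone or with A or M. That infection calls for pretreatment with ribavirin or heat. This stock has only virus A, which ordinary freezing sometimes removes, and our schedule already gives lasting negatives in this cultivar.

1. Cut 1 mm apical tips. Small tips retain the meristem while leaving most infected tissue behind.
2. Preculture in 0.3 M sucrose for 24 hours, then in 0.7 M for 16 hours, to prepare the cells for dehydration.
3. Apply PVS2 for 60 minutes at 22°C to protect against ice damage. Extending this to 135 minutes would sacrifice at least 95% of the tips to no purpose.
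4. Freeze on foil in liquid nitrogen for an hour. The foil allows rapid cooling.
5. Thaw in 1.2 M sucrose prewarmed to 40°C, and leave for 20 minutes at room temperature. This warms the tissue quickly and washes out the PVS2.
6. Hold overnight on 0.6 M sucrose, then move to recovery medium and keep dark for a week, to ease the return to growth.
7. Count organized shoots, since these are the candidates for mother plants.
8. Test by RT-qPCR at three months. Retest negatives after three months in the greenhouse, because a small amount of virus can escape the first test.

Run the batch at the usual 60 minutes without pretreatment, and keep eight plants that pass both tests.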